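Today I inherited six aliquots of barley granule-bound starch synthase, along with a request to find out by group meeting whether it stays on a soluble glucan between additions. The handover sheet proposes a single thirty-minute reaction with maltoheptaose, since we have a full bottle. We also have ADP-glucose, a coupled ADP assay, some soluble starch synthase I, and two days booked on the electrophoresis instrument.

Above all, I need an acceptor of at least eight glucoses, run side by side with maltotriose. Barley's enzyme seems to switch from distributive to modestly processive around that size, and it speeds up about threefold. Maltoheptaose would turn into a better substrate after one addition, giving me surplus long products even if every chain were released.

I'll order maltooctaose and set up both time courses with 5 mM sugar and 7.5 mM donor, taking aliquots only while donor remains. Synthase I will be my distributive control.

The ADP assay can't tell quicker binding from repeated transfer, but it can give me relative rates, k, for each length at a shared subsaturating concentration. Those go into dc(n)/dt = k(n−1)c(n−1) − k(n)c(n), which predicts each length's concentration without retention. I'll line up prediction and experiment by total glucose added.

What would persuade me? I'd want an unpredicted tail while maltooctaose still outnumbers its first product, plus a multiple-addition fraction that extrapolates above zero at zero conversion. Even that is indirect evidence, so my slide will say "supports" and specify the length.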